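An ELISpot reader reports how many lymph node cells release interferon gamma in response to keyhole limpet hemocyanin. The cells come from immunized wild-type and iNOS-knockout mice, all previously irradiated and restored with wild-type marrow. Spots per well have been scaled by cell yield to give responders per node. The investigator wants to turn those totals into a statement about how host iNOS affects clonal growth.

Responders per node are roughly N = P × E × F, where P is precursors recruited, E is expansion per precursor, and F is the fraction surviving, remaining and detected. With similar F, the knockout-to-wild-type ratio is:

N ratio = P ratio × E ratio.

Thus spots measure relative expansion only when recruitment is similar. Algebraically, doubled expansion with one quarter of the recruitment halves the count, reversing the apparent effect.

Recruitment therefore needs its own indicator. Bystander lymphocytes are trapped alongside precursors but divide little, so define, for each group:

S = immunized geometric mean count ÷ unimmunized geometric mean count.

Calculate S for total cells and for bystanders counted by cytometry. Each chimera needs its own unimmunized denominator, because resting node sizes may differ. Measure S and N in unirradiated mice of both genotypes too, since irradiation and iNOS deficiency together can disrupt trapping that deficiency alone spares. That defect is thinly documented, which makes measuring S essential.

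Comparable S permits an expansion reading. If S stays near one while controls swell, E remains undetermined.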